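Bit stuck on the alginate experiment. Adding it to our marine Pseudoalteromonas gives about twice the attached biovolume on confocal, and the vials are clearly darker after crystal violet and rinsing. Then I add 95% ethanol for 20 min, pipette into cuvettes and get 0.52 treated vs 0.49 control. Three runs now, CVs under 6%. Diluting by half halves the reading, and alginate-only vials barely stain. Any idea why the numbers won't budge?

My best bet is that the ethanol is leaving more dye behind in the treated vials. Your eyes and the confocal agree that there is more biofilm, but the cuvette only measures what dissolves. Alginate binds positively charged crystal violet and is insoluble in 95% ethanol, so an alginate-rich matrix could collapse and trap the stain. Clean alginate-only vials don't exclude this, because without cells the polymer probably rinses away. Your dilution check rules out reader saturation, but neither it nor tight CVs can reveal dye left on the glass.

I'd work through it in this order:

1. Drain the ethanol and look at the vials against white. If the treated ones are still purple, extraction is incomplete. Also check where the colour sits, since a ring above the solvent line just needs more volume or rolling of the capped vial.
2. Extract those same vials again, including controls and any that look clean, with equal volumes of 10% (v/v) acetic acid for an hour with gentle shaking. The acid weakens dye binding to the matrix's carboxyl groups. Substantially more dye from the treated vials would confirm that ethanol was hiding a difference.
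3. If colour remains, repeat the acid on all vials. Failing that, try 30 to 33% acetic acid for 15 to 30 minutes, or 1 to 2% SDS at about 37 °C for 30 minutes, with vortexing or a few minutes in a sonic bath. Rinse away sea salts beforehand, as they can precipitate SDS.
4. If the vials are already colourless after ethanol, look for purple flakes that settle or stay in the pipette tip. Those carry dye out of the measurement, so spin them down and extract the pellet too.

For the next run, measure and report both fractions, with equal volumes that cover the whole stained area. Spin out debris and read at 570 or 590 nm consistently against the same solvent, diluting anything above about 1. Absorbance depends on the solvent, so make dye standards in each. Calculate dye mass as blank-corrected absorbance × dilution factor × volume / standard-curve slope, and compare the summed masses. Before moving to a single solvent, check in both groups that a second extraction yields little more.

Don't expect exactly twofold, since crystal violet stains matrix as well as cells. If extraction stays stubborn, use confocal biovolume as your main measure, backed by protein assays on rinsed, unstained biofilms.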